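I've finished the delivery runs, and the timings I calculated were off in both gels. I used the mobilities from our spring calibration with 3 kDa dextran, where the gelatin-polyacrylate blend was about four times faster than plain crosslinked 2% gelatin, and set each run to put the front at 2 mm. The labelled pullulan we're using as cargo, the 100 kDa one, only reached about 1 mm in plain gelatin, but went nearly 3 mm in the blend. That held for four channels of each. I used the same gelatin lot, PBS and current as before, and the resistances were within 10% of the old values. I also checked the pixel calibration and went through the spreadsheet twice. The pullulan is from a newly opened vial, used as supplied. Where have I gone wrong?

Your arithmetic is probably fine, and the likely mistake is assuming that a 3 kDa tracer's mobility carries over to 100 kDa cargo.

My first suspect is size, which can act in opposite directions in these gels. Crosslinked gelatin probably sieves large molecules. Polyacrylate may open up the network, letting them stay in wide, fast pores while small ones also enter narrow, slow ones. That would fit your relative velocities going from 1 and 4 to about 0.5 and 6. The mechanism is uncertain and the reversal may not hold everywhere, so check it in your gels.

Charge could contribute too. Both sugars are neutral, but their labels often aren't, although a charge difference alone would shift both gels the same way.

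Alternatively, the blend has changed since spring. More retained polyacrylate would increase flow, and a 10% resistance margin could hide a modest change. Free dye in the new vial could also distort the fronts.

Spin some pullulan through a 10 kDa filter, and wash it if the filtrate fluoresces. Then run it alongside the original dextran and a neutral 70 kDa dextran in both gels, with unpowered controls. If the original reproduces its spring values, the difference lies in the cargo. Otherwise, check the polyacrylate stock and crosslinking. If the large dextran behaves like pullulan, that points to size, and if not, check pullulan's label charge. Track the half-height position over time, since diffusion inflates a small tracer's leading edge.

Meanwhile, your replicates support recalibrating on pullulan, separately for each gel. Start with twice the time in gelatin and about 70% in the blend.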